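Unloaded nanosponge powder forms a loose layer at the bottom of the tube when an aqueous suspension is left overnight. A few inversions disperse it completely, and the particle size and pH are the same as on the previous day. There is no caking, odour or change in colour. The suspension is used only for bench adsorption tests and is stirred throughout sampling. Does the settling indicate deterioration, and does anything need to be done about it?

No, this is ordinary settling, and nothing needs to be done about it. Nanosponges are insoluble, crosslinked particles that are denser than water, so some will sink when left undisturbed overnight. A loose layer that disperses with a few inversions and returns to the same particle size shows that there is no lasting aggregation. The unchanged pH, colour and odour are also reassuring.

You can carry on using the suspension, with the usual handling:

- Invert the tube until the bottom is clear, then stir for a few minutes before taking the first aliquot.
- Keep stirring during sampling, as you already do, and pipette promptly from about the same depth so that each test receives the same mass of adsorbent.
- Keep the tube capped between uses so that evaporation does not change the concentration.

There is no need to add a surfactant or thickener to hold the particles up. Either could compete for binding sites or slow uptake, which would alter the adsorption you are trying to measure.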